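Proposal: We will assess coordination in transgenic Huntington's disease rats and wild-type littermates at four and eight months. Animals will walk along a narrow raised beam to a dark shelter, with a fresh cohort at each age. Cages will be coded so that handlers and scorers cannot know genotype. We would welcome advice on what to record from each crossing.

Review: Observer bias is the customary objection, but the coded cages deal with that. My concern is that the animals choose their own pace, so the easiest thing to record, crossing time, would blend ability with inclination. A measure with two inputs can separate groups through the one nobody meant to study. In human learning tasks, for instance, choosing the poorer option is scored as exploration. Once the rewards are swapped, people who merely cling to their old favourite look adventurous.

Here the unwanted input might be urgency to reach shelter. A clumsy rat that bolts could beat a careful littermate, and you would miss its deficit. Among Huntington's mice, BACHD animals can cross faster than controls while slipping more and performing poorly on the rotarod. The reason is untested and findings vary between laboratories, so for your rats this is only a suspicion.

Please allow for impaired animals finishing sooner. Film a pilot at each age, and record starting latency, crossing time, foot slips and falls separately. Use two-sided comparisons, without assuming that the direction at four months holds at eight. Set the times against slips and rotarod performance. If the transgenics are quicker but make more errors, report impaired control, and make slips the primary beam measure.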